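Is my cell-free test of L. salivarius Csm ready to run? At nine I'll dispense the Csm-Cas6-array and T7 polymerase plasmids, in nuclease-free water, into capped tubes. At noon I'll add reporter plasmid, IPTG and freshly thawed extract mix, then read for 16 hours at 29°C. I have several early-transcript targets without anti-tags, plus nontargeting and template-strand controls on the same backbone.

Expression burden can dim a reporter, but your nontargeting control carries the same load.

The thing to examine is the stagger, since letting one component run ahead can change what an assay reports. Three hours of pre-expression strengthens Cascade repression, yet for unknown reasons it can erase Csm repression and make an active complex look dead.

That requires a reaction to be running during the wait, however. Until noon, your tubes hold only DNA in water, with nothing to transcribe or translate it. Every plasmid meets fresh extract at the same time, which is the recommended start for Csm. Your guides also already cover the early sites where repression seems likeliest. Run it as written.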